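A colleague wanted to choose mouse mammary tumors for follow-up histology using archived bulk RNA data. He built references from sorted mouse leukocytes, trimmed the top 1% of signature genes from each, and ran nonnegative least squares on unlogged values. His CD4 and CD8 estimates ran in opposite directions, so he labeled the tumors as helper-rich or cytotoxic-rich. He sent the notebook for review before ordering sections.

**Review.** The labels are premature. Your trimming examined only the sorted cells, and a gene can be moderate there yet enormous in a mammary tumor. Because residuals are squared, that gene can decide which of two similar references receives their common signal. One estimate then climbs at the other's expense.

Calculate the Pearson correlation between the subsets. If it is -0.3 or lower, list the most expressed remaining signature gene in each tumor. Delete every listed gene from all tumors and from the reference matrix, then rerun the fit. Keep making a fresh list and refitting until the correlation is above -0.3. Choose specimens from those new estimates. Fall back on combined T cells only if the anticorrelation persists or the distinguishing markers run out.

Please record the deleted genes and the starting and final correlations, and check that few genes were lost. The last correlation proves nothing, since it was your reason for stopping. This cutoff is a rule of thumb from human tumors, so stain the sections for both subsets. If staining confirms an inverse relationship, keep that finding.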